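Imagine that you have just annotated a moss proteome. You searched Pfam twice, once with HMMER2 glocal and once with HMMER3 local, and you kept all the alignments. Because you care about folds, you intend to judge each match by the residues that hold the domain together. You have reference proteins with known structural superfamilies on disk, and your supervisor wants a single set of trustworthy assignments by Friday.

Whose mistakes will look better after rescoring? You might say HMMER2's, because we stop charging it for badly aligned loops. In fact, expect HMMER3's. At E ≤ 0.1, something like eight in ten of its reported wrong hits get through, and about five in ten of HMMER2's. Its preference for high-scoring fragments is a likely contributor. So each program has to earn its own cutoff.

First, mark the fold-critical positions from DSSP secondary structure. Where there is no structure, combine conservation, predicted secondary structure, complexity and globularity, weighting each by its best true-positive rate minus false-positive rate on known structures. Models without such positions cannot be treated this way.

Second, link each reference superfamily to all its models, and search the entire library. Hits to other models are your negatives.

Third, sum each alignment's score in two parts, fold-critical and remnant. Turn both into E-values with the model's calibration and your database size.

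Fourth, and this matters most, plot for each program the fraction of its reported negatives passing each cutoff. That is its FPR. Read off your target. For 10%, look near 3.5e-4 in HMMER2 and 1e-6 in HMMER3, a gap of several hundredfold. Do likewise for fold-critical E divided by remnant E, where a small ratio means the core supplies the support.

Fifth, before cutting anything, pair same-model moss hits with at least 90% overlap. Average (1 − FPR) times model coverage over the two programs, giving a missing partner zero.

Sixth, measure errors and sensitivity on superfamilies you held back, and examine strong negatives for real structural resemblance.

My numbers are thinly supported starting points, so recalibrate whenever versions, libraries, filters or reporting thresholds change. Nor do they tell you which program is more accurate. HMMER2 can pass a smaller fraction of negatives and still pass more of them, so show your supervisor the counts.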